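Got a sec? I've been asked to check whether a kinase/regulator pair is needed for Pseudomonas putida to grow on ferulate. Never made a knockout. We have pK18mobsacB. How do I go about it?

I'd make three unmarked, in-frame deletions in parallel: kinase, regulator and both together. The double matters because a leftover partner may cause a defect itself, possibly through cross-talk with other systems. Allow about three weeks with pK18mobsacB. Assuming you have KT2440 or a relative:

- Amplify 700 to 1,000 bp on each side of the gene, keeping about ten codons at each end. These pairs often overlap, so preserve the neighbor's start codon and ribosome binding site. If they're adjacent, reuse the outer flanks with matching junction primers for the double.
- Join the flanks in the vector by Gibson assembly, clone in E. coli and sequence the insert.
- Wash a few mL of overnight P. putida culture three times in 300 mM sucrose and resuspend in 100 µL. Electroporate 0.5 to 1 µg of plasmid at 2.5 kV in a 2 mm cuvette.
- Recover for two hours in LB at 30 °C and plate on 50 µg/mL kanamycin. The plasmid can't replicate here, so this selects integrants.
- Grow two or three overnight without antibiotic, then plate dilutions on salt-free LB with 10% sucrose to select for vector loss.
- Patch about 50 colonies with and without kanamycin. Screen the sensitive ones by PCR with primers outside the flanks, then sequence. Expect up to about half to be deletions and the rest wild type.

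Sucrose selection can be leaky, so check that your integrants are sucrose sensitive and freeze them for retries. If you get no integrants, mate the plasmid in from E. coli S17-1 and select on cetrimide agar with kanamycin. If sacB keeps failing, switch to the pEMG/I-SceI system.

To test growth, inoculate washed wild type and mutants at an OD600 of 0.05 into minimal medium with 5 mM ferulate as the sole carbon source, neutralizing the stock with NaOH. Follow triplicates for 48 hours, with glucose and no-carbon controls. Testing vanillate too helps locate the block. If a mutant fails on ferulate but grows on glucose, restore what's missing on a pBBR1 plasmid, with empty-vector controls.

Call the pair needed if the double has a defect that restoring both genes rescues. If it clearly matches wild type, the pair is dispensable under these conditions, whatever the singles show. Complementing a single can't settle this, because it restores both the missing function and the partnership.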